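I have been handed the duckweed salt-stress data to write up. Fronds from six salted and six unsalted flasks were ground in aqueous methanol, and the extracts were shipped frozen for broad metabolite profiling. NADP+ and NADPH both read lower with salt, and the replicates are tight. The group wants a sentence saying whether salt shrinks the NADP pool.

These cofactors decay and interconvert in generic extracts, and salted fronds may lose a different share than controls. Even my tight replicates could therefore point the wrong way.

I'll see whether precursors and pentose phosphate intermediates contradict the drop, but the answer needs fresh fronds. I'll grind them in cold acidified solvent, neutralize after about three minutes, and quantify both forms against standards by targeted LC-MS that day. Separate spikes must show little conversion and similar recovery in both groups. Only then will I compare summed moles per protein and write that sentence.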